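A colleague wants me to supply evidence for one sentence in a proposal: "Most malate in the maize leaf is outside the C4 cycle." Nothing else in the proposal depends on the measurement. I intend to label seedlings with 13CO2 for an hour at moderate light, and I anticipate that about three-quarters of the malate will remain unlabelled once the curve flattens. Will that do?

Yes, it will. Plateaus include slowly labelled malate and can give over double the early estimate of the active pool. To size that pool, I'd take 100 minus the intercept of unlabelled malate (%) against unlabelled aspartate (%) over 0–20 s, assuming similar labelling speeds, and compare both estimates, since labs' results vary.

But this sentence only says "most". My plateau would cap active malate at about a quarter, and anything smaller strengthens the claim. I'll use the plateau as planned and write "at most".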